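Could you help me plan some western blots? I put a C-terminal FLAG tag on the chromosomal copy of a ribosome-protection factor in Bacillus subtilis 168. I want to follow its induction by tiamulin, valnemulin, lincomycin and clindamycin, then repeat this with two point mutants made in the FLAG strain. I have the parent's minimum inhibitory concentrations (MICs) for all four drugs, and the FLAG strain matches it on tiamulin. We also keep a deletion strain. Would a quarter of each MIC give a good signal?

Hold off on those doses. A tag can spare resistance to one drug yet cut it eightfold for a close analogue, so tiamulin cannot vouch even for valnemulin. A quarter of the parent's MIC might stop your cultures growing.

First, measure parent, FLAG and deletion MICs side by side on all four drugs. For the FLAG strain, run twofold dilutions from the deletion's MIC to twice the parent's.

For each drug, report loss (parent MIC divided by FLAG MIC) and retained protection (FLAG MIC divided by deletion MIC). Believe a single twofold step only if it repeats.

Partial loss is acceptable for following induction, provided protection stays clear on every drug. Eightfold protection is a rough guide, though not a validated cutoff. Redesign the tag if the strain approaches the deletion or you need native activity.

Next, build dose series from the FLAG strain's own MICs, checking growth curves and blots together. Induction may peak at just a few percent of the MIC, so locate each drug's window separately.

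Finally, compare your mutants with the FLAG strain, or you will blame them for the tag's cost.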